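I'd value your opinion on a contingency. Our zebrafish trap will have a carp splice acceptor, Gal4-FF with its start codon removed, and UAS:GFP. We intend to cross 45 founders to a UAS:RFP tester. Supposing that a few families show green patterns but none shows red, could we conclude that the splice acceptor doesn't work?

No, because you would be blaming one link in a chain that contains another, intentionally feeble one. If that link passes on too little to detect, everything upstream looks broken.

Green alone suggests enhancer traps acting on the built-in reporter. Red requires working Gal4, and your attenuated version, fused to a host protein at endogenous levels, probably falls short of a visible response. The evidence is narrow, but such screens can come up empty, so you might replace a perfectly good acceptor.

Start with Gal4-VP16 instead, which shows no evident toxicity as a trap fusion. Keep the acceptor, and inject the two versions in parallel, each at 25 pg with and without 25 pg of transposase mRNA. Compare them at three days without altering the camera settings. Bright, transposase-dependent expression from VP16 alone would implicate the activator, and you should then raise only VP16 founders.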